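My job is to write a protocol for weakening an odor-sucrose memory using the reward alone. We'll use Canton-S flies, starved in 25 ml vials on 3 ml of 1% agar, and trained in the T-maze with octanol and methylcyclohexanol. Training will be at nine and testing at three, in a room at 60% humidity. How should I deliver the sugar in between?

"Reward alone" specifies a stimulus and leaves its surroundings open. But an animal always meets a stimulus somewhere, and the place can decide whether an earlier lesson is affected.

My reflex would be to reuse the maze's sugar tube. That produces no detectable loss, and I'd conclude that sugar does nothing. Housing vials do work, although the reason is unknown. It can't just be that they differ from the training site, because they also work for flies trained in vials.

So at noon I'll tip the flies into agar vials like their housing, lined with paper coated in dried sucrose, for five minutes. Controls go onto plain paper in parallel. I'll add no odor and keep the odor bottles elsewhere, since even in vials a novel smell protects the memory. Then both groups return to sugar-free agar until three.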